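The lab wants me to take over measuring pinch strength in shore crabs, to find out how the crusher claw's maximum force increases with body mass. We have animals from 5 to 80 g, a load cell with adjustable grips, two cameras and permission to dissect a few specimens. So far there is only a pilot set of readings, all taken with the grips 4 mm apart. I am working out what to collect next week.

At 4 mm, the little crabs open much further than the big ones. My instinct is to compensate them using one curve, but that assumes all claws peak at the same angle. If the best angle narrows with growth, the big crabs could be the more handicapped, and I could shift the exponent in the wrong direction. I need an optimum for each size.

1. I'll choose anatomical specimens across the range and test at least eight crabs within about 25% of each one's mass. Grip spacing must vary within every class. Both cameras will record the hinge axis, contact point and opening angle θ.

2. I'll divide readings by the cosine of the angle between pinch direction and sensor axis, then multiply by contact out-lever over tip out-lever, both perpendicular to the hinge. Any variation in sensor leverage also needs correcting.

3. I'll model F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. Dissection gives muscle volume V and out-lever Lo. Rotating the finger geometrically gives fibre length L, pennation φ and effective in-lever Li. Peak stress σ and shape β should come from this crab or a near relative.

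4. For each class separately, I'll use nonlinear least squares to find the angle where L equals the optimal length Lopt. Regressing these angles on mass decides whether sharing one is justified. This step deserves the most care.

5. Dividing each curve by its maximum gives f. I'll divide the standardised forces by f and refit against mass on log axes.

Afterwards, scatter should shrink, residuals should show no angle trend, and any shift should survive removing sparse classes. That still isn't independent validation. The idea rests on one ant species and assumes full activation, negligible passive force, and constant σ and β across sizes. If the crabs will pinch repeatedly across all gapes, I can measure individual peaks and skip the angle correction.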